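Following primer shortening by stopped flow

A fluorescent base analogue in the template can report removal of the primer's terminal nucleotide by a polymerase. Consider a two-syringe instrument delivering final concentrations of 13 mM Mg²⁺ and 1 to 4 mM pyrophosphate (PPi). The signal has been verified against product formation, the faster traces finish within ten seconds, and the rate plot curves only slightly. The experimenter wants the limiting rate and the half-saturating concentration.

A hasty fit would misplace the plateau, because these concentrations never approach it. Load PPi with enzyme–DNA in one syringe and Mg²⁺ in the other, and extend to 12 mM final PPi. Although solubility is roughly 5 mM, precipitation takes about half a minute. Verify that window with a scattering blank.

Fit the unadjusted rates to k = kmax[PPi]/(Kd,app + [PPi]). When a step other than chemistry is limiting, multiplying by calculated metal occupancy can predict a collapse that never occurs. Evidence across enzymes is thin, so test any downturn by raising Mg²⁺.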